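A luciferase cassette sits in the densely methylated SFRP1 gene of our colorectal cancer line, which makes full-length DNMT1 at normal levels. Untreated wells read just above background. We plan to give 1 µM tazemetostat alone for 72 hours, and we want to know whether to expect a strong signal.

Light output follows transcription, which depends on how much repression survives treatment. Tazemetostat inhibits EZH2 and leaves DNA methylation in place. Where DNMT1 is scarce and truncated, that can be enough for roughly tenfold induction or more, probably because histone-modifying repressors are already poorly recruited.

Your cells have normal amounts of full-length DNMT1, so methylation-dependent silencing should hold when EZH2 is blocked. The usual prediction follows: expect little induction and unchanged methylation. Divide treated signal by vehicle signal as normal. Strong expression here will generally require demethylation first.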